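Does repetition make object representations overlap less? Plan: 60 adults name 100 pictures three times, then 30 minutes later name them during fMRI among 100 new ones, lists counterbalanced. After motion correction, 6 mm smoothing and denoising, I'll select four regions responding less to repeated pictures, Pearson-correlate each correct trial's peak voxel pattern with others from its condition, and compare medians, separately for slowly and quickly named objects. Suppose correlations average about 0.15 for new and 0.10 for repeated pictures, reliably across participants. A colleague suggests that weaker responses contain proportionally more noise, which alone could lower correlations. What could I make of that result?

Pearson correlation ignores a uniform scaling of the whole pattern, but only if the noise scales too. Scanner and physiological noise will stay much the same when the neural response shrinks, and these regions were chosen because it shrinks. So my colleague's effect should be present, and it pushes in the direction I observed.

Is it big enough? Roughly, the correlation between trials is shared variance divided by shared plus unshared variance. A correlation of 0.15 implies a shared-to-unshared ratio of about 0.18, and 0.10 implies about 0.11. If the unshared part is mostly fixed noise, that takes a 37% fall in shared variance, or only about 20% in amplitude. That is an ordinary amount of repetition suppression, and it requires no change in the shape of any pattern.

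Reliability across participants doesn't help, because everyone has the same bias. Counterbalancing equates the pictures, and smoothing and denoising leave plenty of single-trial noise. Comparing slow and fast objects inherits the problem if their suppression differs.

I should scale down the estimated signal for new pictures by the observed suppression, add realistic residual noise, and see what correlation that predicts. Repeated measurements of each item would also allow noise-corrected similarities, though they would themselves cause some priming.

As it stands, the drop from 0.15 to 0.10 could come entirely from weaker responses, and I can't take it as evidence that representations overlap less.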